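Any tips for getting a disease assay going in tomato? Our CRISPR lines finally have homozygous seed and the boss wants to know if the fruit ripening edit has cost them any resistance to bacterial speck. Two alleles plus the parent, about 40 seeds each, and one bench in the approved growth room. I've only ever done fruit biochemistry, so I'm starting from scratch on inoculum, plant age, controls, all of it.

I'd dip young plants in Pseudomonas syringae pv. tomato DC3000 and compare bacterial counts in the leaves. First check whether your parent carries Pto/Prf, because those lines strongly resist DC3000. If it does, DC3000 tests that resistance, and the avrPto avrPtoB double mutant tests basal defence.

1. Practise on spare parent seed or Moneymaker, which also makes a good susceptible control. Confirm that your room approval covers the pathogen.
2. Plan three runs of about eight plants per genotype, leaving seed for poor germination and a couple of mock plants per run. Randomise positions on the bench.
3. Use plants three to four weeks old, with three or four true leaves, at 22 to 24°C. Speck develops poorly in the heat.
4. Grow bacteria for two days at 28°C on King's B with 50 µg/ml rifampicin. Suspend in 10 mM MgCl2 at OD600 0.02 (roughly 10 million CFU/ml) with 0.02% Silwet L-77. Try tenfold either side in your practice run, and choose a dose giving moderate disease.
5. Dip shoots for 30 seconds, always at the same time of day, and cover for 24 hours. Dip mocks first in buffer with Silwet. Cling film over the soil stops it falling in.
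6. On day 3 or 4, punch three discs per plant from the same leaf position, grind in buffer, and spot tenfold dilutions on rifampicin plates. Plate the inoculum on day 0 too.
7. Photograph and score specks blind on days 5 to 7.

Analyse log CFU per square centimetre, with the plant as the replicate and run as a block. A similar shift in both alleles implicates the edit, whereas a shift in only one suggests a background or allele-specific effect. Report confidence intervals so that a negative result means something.

If dipping is patchy, syringe-infiltrate at about 10,000 CFU/ml, which is more even but bypasses stomata. Remember that this tests leaves, so a fruit-specific gene may also need a green fruit assay.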